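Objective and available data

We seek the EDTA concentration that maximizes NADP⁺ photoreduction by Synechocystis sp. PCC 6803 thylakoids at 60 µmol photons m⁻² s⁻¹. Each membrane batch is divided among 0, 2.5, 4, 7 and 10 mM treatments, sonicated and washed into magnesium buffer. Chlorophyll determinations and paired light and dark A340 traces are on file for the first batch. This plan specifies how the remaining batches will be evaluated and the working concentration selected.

The primary outcome will be the dark-corrected NADPH rate after antenna reconstitution. Rates from stripping alone will not determine the dose, because EDTA extracts phycobilisomes while removing F1. Declining light absorption can then hold the apparent benefit near a third when about twofold is attainable.

Every arm, including 0 mM, will be incubated with purified phycobilisomes for 20 minutes at room temperature, protected from light, and pelleted. Starting amounts per milliliter will be 5 µg chlorophyll, about 18 µg phycocyanin and about 9 µg allophycocyanin. A rate will enter the analysis only once extra phycobilisomes no longer raise it. Since chlorophyll does not report antenna content, immunoblots will track phycobiliproteins alongside F1.

Reconstituted, unstripped membranes with 2 mM ADP will provide the coupled reference, and the same mixture plus 5 µM FCCP will provide the uncoupled reference. Within each batch, we will divide each arm's rate by the FCCP rate and select a dose whose ratio approaches one. Shortfalls will prompt checks for incomplete stripping or damage. Whether doses below 10 mM suffice is uncertain, so all arms will be retained.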